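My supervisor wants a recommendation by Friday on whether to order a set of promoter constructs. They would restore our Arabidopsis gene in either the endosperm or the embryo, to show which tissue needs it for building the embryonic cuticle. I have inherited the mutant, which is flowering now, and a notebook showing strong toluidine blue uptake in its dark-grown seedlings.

I'll recommend staining isolated embryos before we order anything. The constructs assume there is an embryonic defect to rescue, yet seedlings can leak even when the embryos they came from resisted dye normally. We could spend months investigating the wrong part of the life cycle.

I need immature embryos that completely occupy the seed, from dated flowers of mutant and wild type. A continuous-looking cuticle is no guide to readiness, because normal permeability doesn't begin declining until roughly mid torpedo. I'll choose the day from a stained wild-type time course and make sure the mutant isn't behind.

After dissection, intact embryos go into baskets, then into 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween 20 for sixty seconds, then through five changes of tap water. I'll photograph a large sample against undyed controls and assess how often and how widely they stain.

If the mutant leaks and wild type holds, we order, and judge rescue in embryos too. If both hold, we should look at events after germination instead.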